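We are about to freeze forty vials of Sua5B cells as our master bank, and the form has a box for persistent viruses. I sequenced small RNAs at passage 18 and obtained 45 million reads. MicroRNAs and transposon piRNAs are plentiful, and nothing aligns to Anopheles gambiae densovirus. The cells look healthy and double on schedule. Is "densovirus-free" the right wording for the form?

For now, write "undetermined; no viral small RNAs detected." A stock can carry densovirus indefinitely without turning it into small RNAs, even though infected cells of the same line elsewhere yield them abundantly. Your host reads show that the library worked, and normal growth is common in infected cultures. Neither clears the bank.

Test the very culture you will freeze:

1. Extract total RNA and divide it into untreated, DNase-treated and RNase-treated aliquots, since viral DNA can carry over.
2. Make random-primed cDNA from each, with matching reactions lacking reverse transcriptase.
3. Amplify two densoviral regions and ribosomal protein S7, including positive and no-template controls.
4. Read a product that survives DNase and needs reverse transcriptase as viral transcript. Read one that survives RNase as DNA.

If both viral amplicons confirm infection, label the bank infected and note the empty small RNA profile separately. If they disagree, test further regions, because an integrated fragment can amplify too. Enter "virus not detected" only when both are negative and the controls behave.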